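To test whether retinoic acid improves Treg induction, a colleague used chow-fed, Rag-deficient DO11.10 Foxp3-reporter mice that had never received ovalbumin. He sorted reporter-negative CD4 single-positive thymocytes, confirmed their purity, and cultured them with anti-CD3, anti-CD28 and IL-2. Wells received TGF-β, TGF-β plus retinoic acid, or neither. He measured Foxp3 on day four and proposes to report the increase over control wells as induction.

Mice of this strain can harbor intestinal Tregs without ever receiving ovalbumin, sometimes at percentages above wild type, although the thymus has essentially none and the spleen very few. The likely cause is food or microbial antigen encountered in the gut. Those cells vary with diet and can look thymic by Helios, Neuropilin-1 and demethylation. Findings are inconsistent across laboratories, so anyone sampling intestine should check untreated animals for each tissue and diet.

Here, the starting cells were thymocytes verified to be Foxp3-negative, and everything afterward happened in a dish. Resident gut Tregs had no route into the wells, and the donors' chow gives no reason to change the analysis. His interpretation is sound.

He should proceed as planned. For each donor, subtract the Foxp3+ percentage in wells with neither additive from that in each treated condition. Then compare TGF-β plus retinoic acid with TGF-β alone, treating donors as the replicates and reporting viable Foxp3+ cell counts alongside frequencies. The controls already on the plate supply the right baseline.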